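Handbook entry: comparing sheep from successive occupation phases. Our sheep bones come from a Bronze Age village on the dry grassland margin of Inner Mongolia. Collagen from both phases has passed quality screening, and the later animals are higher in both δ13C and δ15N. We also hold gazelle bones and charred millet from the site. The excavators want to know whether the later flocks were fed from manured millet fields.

1. Set D, the δ15N of wild C4 herbs minus that of C3 herbs on the same unmanured ground, weighting species by likely intake. Wild C4 herbs can be naturally higher, so grazing alone can raise both isotopes. Lacking local plants, use 2.3‰, test 1–5‰ because species differ, and also try zero and negative values.
2. Estimate each phase's C4 fraction, f, from δ13C. If the forages' nitrogen concentrations, N4 and N3, differ, substitute f × N4 / (f × N4 + (1 − f) × N3), because δ15N follows the nitrogen supply.
3. Subtract D × (f_late − f_early) from the observed δ15N rise. This step matters most, since skipping it credits farmers with what pasture could do.
4. Propagate uncertainty in D, diet and phase means, because plants vary widely. A residual indistinguishable from zero means wild forage suffices, without excluding millet fodder. A clearly positive one suggests manuring, dry or dung-enriched pasture, or physiology.
5. Check against the millet's δ15N and the gazelles' slope of δ15N on f, which estimates D. Evidence for the offset is mixed, and it may not hold here.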